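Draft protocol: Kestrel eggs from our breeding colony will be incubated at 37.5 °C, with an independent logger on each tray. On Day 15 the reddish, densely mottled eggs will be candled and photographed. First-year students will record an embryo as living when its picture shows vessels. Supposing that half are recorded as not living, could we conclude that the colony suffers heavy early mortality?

Comments: A drifting incubator would be most readers' first suspect, but the loggers would reveal that.

The weaker link is that a faint structure must be recognised through a coloured layer, in a still image, by untrained eyes. Under those conditions, "I can't see it" is easily entered as "it isn't there". In crested ibis, demanding vessels tilts scores toward death, probably because shell markings and picture quality mask them. Kestrel mottling may do likewise, so your result could reflect healthy embryos that were missed, along with infertile eggs. It wouldn't establish heavy mortality.

The air-cell boundary is the better-supported cue, though the evidence is thin and comes from ibis. I would revise as follows.

1. Photograph both ends of each egg, starting in the first week, when a growing shadow should help identify the fertile ones.
2. In the blunt-end view, score a crisp air-cell boundary as alive, a blurred one as dead or infertile, and a poor image as unreadable. Never infer death from missing vessels.
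3. Use eggs that hatch to learn when the boundary becomes dependable in kestrels, and test each student blind on eggs of known status.
4. Have an experienced candler confirm each blurred egg before counting it as lost.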